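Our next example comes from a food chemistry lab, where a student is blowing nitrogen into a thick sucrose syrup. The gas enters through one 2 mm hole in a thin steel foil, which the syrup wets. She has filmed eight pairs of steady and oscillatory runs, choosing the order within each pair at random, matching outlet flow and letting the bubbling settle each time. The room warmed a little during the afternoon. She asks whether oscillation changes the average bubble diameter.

Use all eight pairs and do the ordinary paired analysis. For each pair, subtract the oscillatory number-mean diameter from the steady one. Average those differences, find their standard deviation s, and form the 95% interval as the average plus or minus 2.365 × s/√8. Plot the differences in time order too, to check that treating them as independent is reasonable.

Now, a thick, wetting liquid and an oscillator should make you ask what the gas passes through. If it were a porous diffuser, oscillation could leave it making smaller steady bubbles for half an hour, or even until it was dried, probably through liquid held in its fine pores. We would then need every baseline before the first pulse, or we would underestimate the effect.

But she has one wide hole in a foil. There is no network of pores to retain syrup from one run to the next. Her real nuisance is the warming room, because syrup thins as it warms, and randomized neighboring pairs handle that well. Her design stands, and the interval answers her question for this rig.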